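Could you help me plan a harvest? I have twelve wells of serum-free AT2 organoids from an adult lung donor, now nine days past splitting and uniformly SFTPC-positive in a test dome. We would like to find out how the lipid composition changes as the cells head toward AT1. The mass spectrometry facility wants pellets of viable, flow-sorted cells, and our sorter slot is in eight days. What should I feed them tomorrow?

Adult AT2 organoids can switch on AGER under LATS inhibition while still receiving Wnt activators and growth factors. So tomorrow, start a week of your entire expansion formula plus TRULI, trying 10 µM. Avoid the usual factor-free version, which can leave sickly clusters that will not separate intact. On sorting day, budget half an hour for TrypLE, checking every four minutes. Collect live AGER-positive cells from the mixture and regard them as mostly transitional. Better survival is unmeasured and this sort needs validating, so test a spare well beforehand.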